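Until enough time has passed, slowness and inability give the same measurement. A stopping time chosen for fast performers therefore undervalues the rest.

Consider enzymes that burst bacteria, assayed by watching a cloudy suspension clear. A weakened variant may do nothing visible for an hour and then clear it quickly, possibly because damage to the cell wall has to build up. A run sized for the normal enzyme calls it inactive.

Consider also the light given off when white cells in blood are chemically stimulated. Pig and deer samples peak within about fifteen minutes, but horse samples take nearly an hour. The reason is unknown, and methods may contribute. Stop at thirty minutes and the horse appears to respond poorly.

Exercise.

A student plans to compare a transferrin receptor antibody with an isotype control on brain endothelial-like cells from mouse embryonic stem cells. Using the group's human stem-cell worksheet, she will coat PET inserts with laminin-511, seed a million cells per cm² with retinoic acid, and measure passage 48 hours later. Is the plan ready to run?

Solution. Her worksheet was timed on another species. Human cells correspond to the normal enzyme or the pig, and her monolayer to the sample stopped too soon. Because the property still developing is a seal, her signal will err upward. Both antibodies could leak through, and she may then conclude that targeting adds nothing.

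The plan needs revising, and simply sampling for longer won't help, since the wait must come before the assay. These cells show about 140 Ω·cm² on day 3 and 350–400 by day 7. She should feed daily with 10 µM retinoic acid and assay on the plateau, within days 5–10, using inserts at 300 Ω·cm² or above. She should also coat with 80 µg/mL collagen IV and 20 µg/mL fibronectin, because laminin-511 yields under half the resistance.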